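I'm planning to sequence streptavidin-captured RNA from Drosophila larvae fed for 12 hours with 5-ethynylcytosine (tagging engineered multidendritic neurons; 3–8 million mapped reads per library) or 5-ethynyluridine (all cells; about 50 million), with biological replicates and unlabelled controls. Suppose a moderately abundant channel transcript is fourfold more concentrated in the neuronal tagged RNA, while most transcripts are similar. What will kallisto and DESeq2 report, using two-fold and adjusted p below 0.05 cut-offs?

The channel transcript should come out as significantly enriched, with a log2 fold change near 2, assuming your replicates agree reasonably well. Most other transcripts will sit near zero and go uncalled.

The reference libraries are roughly six to seventeen times deeper, so I'd ask whether that could skew the comparison. Kallisto will give them proportionally larger counts, but DESeq2 estimates a size factor for each library from the median ratio across genes. That works well when most transcripts are similar, as they are here. Depth then mainly affects precision, which matters for rare transcripts with only a handful of neuronal reads.

Is yours anywhere near that limit? As a rough illustration, a transcript at 10 reads per million in the reference and 40 in the neurons would give about 500 reference reads and 120–320 neuronal reads per library. Counting noise is then under about 10%, which is small beside a fourfold difference. Import the kallisto estimated counts with tximport and run DESeq2 at full depth, and the transcript should comfortably clear both cut-offs.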